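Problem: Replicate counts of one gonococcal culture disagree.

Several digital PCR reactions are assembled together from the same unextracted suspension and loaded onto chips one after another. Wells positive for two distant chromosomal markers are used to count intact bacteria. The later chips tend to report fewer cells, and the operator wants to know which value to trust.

Even the first may be low. Gonococci can disintegrate while sitting in PCR reagents, letting their markers separate before partitioning, and speed only trims that interval. Repeat on chips that take successive additions without washout. Partly fill the wells with cells in PCR-compatible growth medium, add concentrated mix to reach 1x, and close with oil immediately. Each cell is then isolated before the reagents can damage it, so its markers share a well. The benefit over very quick premixing remains unquantified, so check both against plating.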